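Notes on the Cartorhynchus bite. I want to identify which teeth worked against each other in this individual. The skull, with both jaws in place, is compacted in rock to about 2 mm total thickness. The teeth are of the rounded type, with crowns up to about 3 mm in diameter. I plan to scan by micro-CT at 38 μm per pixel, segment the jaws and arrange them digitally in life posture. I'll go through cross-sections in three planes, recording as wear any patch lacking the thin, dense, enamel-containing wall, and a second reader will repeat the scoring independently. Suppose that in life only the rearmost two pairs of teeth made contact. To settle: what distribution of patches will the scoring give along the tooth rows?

Reading missing enamel as wear comes from teeth that retain their shape, where feeding is the main way to lose the surface. Here, crowns up to 3 mm across lie within a skull only 2 mm thick, including both jaws. The largest must have lost at least a third of one dimension unless they were already very low and lay favourably. Crushing and pressure against neighbouring teeth or bone are therefore likely, and both interrupt the wall. Digital repositioning cannot restore it.

Resolution adds a smaller problem. Wherever the wall is only one or two 38 μm voxels thick, it can fade against the rock. Both readers would see the same gaps, so agreement would not establish their cause.

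The scoring will most likely give patches scattered along both rows, including teeth that never met, and concentrated on large crowns and surfaces facing the compaction direction. Any true wear on the rearmost two pairs will be mixed with damage, and even a rearward excess could simply reflect tooth size. These should be recorded as wall defects. Identifying working pairs requires matching facets with smoothly thinned enamel edges and, ideally, microwear scratches on uncrushed crowns or a less compacted specimen.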